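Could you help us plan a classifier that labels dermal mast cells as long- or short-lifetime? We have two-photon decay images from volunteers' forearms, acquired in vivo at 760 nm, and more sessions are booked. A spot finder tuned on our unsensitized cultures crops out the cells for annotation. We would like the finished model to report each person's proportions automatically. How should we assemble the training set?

First get the faint cells into your crops, or the model will inherit the spot finder's omissions. Long-lifetime cells, although brighter in your cultures, are roughly 2.5 to 3 times dimmer than short-lifetime cells in living dermis. Confirm this at matched depths, since the ratio comes from one instrument.

Annotate faint granular cells in collagen gaps and lower the finder's threshold to capture them. Keeping power fixed and safe, multiply exposure by required photons divided by their current binned counts. Begin training once longer, lower-threshold rescans stop raising the long-lifetime share.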